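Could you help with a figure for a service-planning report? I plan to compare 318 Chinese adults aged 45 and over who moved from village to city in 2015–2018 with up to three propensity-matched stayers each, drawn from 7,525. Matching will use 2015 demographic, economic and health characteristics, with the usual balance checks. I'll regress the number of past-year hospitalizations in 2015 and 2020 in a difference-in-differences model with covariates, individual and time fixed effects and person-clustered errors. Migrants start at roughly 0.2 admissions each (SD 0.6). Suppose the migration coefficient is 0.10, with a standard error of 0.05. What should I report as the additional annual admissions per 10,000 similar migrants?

In a linear model of admission counts, the coefficient is already in admissions per person per year. The time between surveys needs no adjustment, because each measurement covers one year.

One concern is that a few heavy users could produce the result. An excess of 0.10 among 318 migrants is about 32 admissions, so explaining it entirely would take roughly three or four people with eight to ten extra admissions each. That is possible but unlikely with a baseline SD of 0.6. Fixed effects remove consistently heavy use, and clustered errors reflect erratic use. A change-score SD of roughly 0.75, with 318 migrants and about 950 stayers, gives a standard error near 0.05, so the stated uncertainty shows no sign of extreme outliers. Heavy users also occupy real beds and belong in a planning mean.

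Another concern is that some people moved because their health worsened after 2015. This would matter for claiming that moving causes admissions, but much less for planning, since similar future migrants would bring similar needs.

The figure to report is about 1,000 additional admissions a year per 10,000 similar migrants, relative to matched stayers, with a 95% confidence interval of roughly 20 to 2,000. It should be labelled as an imprecise estimate of the excess associated with migration, measured in 2020, when the pandemic may have affected hospital use. Receiving cities would need to provide for this excess on top of the migrants' underlying demand.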